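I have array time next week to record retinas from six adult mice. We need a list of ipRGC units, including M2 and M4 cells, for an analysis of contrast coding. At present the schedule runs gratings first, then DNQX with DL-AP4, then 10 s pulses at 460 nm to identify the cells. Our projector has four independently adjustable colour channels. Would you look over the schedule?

You want M2 and M4 cells, whose weaker melanopsin currents may produce no spikes under blockade. Add a classifier before the drugs: alternate 10 s cone-matched steps, high and low for melanopsin, both saturating rods. Require greater late firing to the high step (p < 0.0025) without a corresponding onset gain. Keep your blocker stage, and list anything passing either test as a putative ipRGC. The tests catch largely different cells, so your list could roughly triple. Success varies between laboratories, so check specificity with melanopsin-knockout retinas.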